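It is tempting to read a better accuracy score as proof that anatomically guided smoothing suits brain images. However, the guided method blends fewer neighbouring points, which a blur-penalising score rewards regardless of anatomy. Any side property that raises a score can earn undeserved credit.

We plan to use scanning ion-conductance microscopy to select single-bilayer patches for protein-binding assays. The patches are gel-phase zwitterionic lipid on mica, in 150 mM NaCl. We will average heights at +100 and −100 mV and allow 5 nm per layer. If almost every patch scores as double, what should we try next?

Counting layers this way also compares cases unequal in a side property, which can inflate the score. Here weak charge stands in for light smoothing: the pipette stays farther from lipid than from mica. Single bilayers average nearly 9 nm, so usable patches would be discarded.

Averaging cannot remove this, since standoff peaks near neutrality and drops for either sign of charge.

1. Subtract the aligned scans. The difference measures charge contrast almost linearly, and cannot count layers.
2. Measure representative patches above mica by atomic force microscopy at about 100 pN, or correct their heights with standoffs modelled for your pipette.
3. Divide that thickness by the height of a lipid-on-lipid step, or by 5 nm if none exists, to count layers.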